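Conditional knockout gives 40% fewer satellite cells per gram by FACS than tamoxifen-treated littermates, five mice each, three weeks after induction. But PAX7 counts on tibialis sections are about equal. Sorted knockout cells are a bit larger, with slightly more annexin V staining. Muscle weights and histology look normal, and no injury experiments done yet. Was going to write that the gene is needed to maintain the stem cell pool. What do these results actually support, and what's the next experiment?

These results support lower recovery of satellite cells by FACS, but don't yet show a smaller pool. Sections avoid digestion and gating losses, so I'd write: "Three weeks after induction, FACS yield was reduced by 40%, while PAX7-positive cell numbers in tibialis sections were similar."

There are three main explanations:

- Knockout cells may survive isolation poorly, which is my best bet given the annexin V. Digestion activates p38 and JNK, which reduce satellite cell survival, and your knockout may be more sensitive. Look for death in tissue with PAX7 and TUNEL or cleaved caspase-3.
- They may fall outside your gates, since larger or partly activated cells can shift in scatter and surface markers. Reanalyse your existing files with wider gates first.
- Loss may differ between muscles, if you sorted pooled hindlimb but sectioned only tibialis.

Next, give EdU for a week, then section one tibialis and digest the other, using counting beads for absolute yield. Count PAX7 cells blind, aiming for at least 100 per mouse, and score EdU and MYOD, because extra division could conceal loss. Stain the unsorted digest for PAX7, or preferably use a lineage reporter since PAX7 falls during digestion, to find cells your gates miss. Confirm deletion too, as unrecombined cells could be sustaining the pool.

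Split the remaining hindlimb muscle between DMSO and p38 plus JNK inhibitors (10 µM SB202190, 2.5 µM SP600125), present from harvest through sorting. Digest both for 40 minutes, moving released cells to ice halfway. A narrower gap between genotypes points to isolation losses, though an unchanged gap doesn't exclude them.

To test maintenance itself, repeat the section counts two to three months after induction. A decline there would justify your claim, whereas injury would test regeneration.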